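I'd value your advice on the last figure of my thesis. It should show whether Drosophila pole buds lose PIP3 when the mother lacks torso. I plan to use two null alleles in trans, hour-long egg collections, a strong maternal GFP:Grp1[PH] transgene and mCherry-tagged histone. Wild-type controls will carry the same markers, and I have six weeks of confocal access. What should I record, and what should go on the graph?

The figure will rest on a heavily expressed detector behaving sensibly just where its ligand is most depleted. That is where detectors are least dependable, because minor sources of localisation can account for much of what remains visible.

In your mutants, expect both ends of the embryo to stay fluorescent, perhaps over a larger area than normal. Other lipids may be recruiting the sensor, although folded membrane or another source of PIP3 could also be involved. A whole-embryo panel could persuade your examiners that PIP3 is unchanged or increased, even with a decrease in the buds.

Put the membrane-to-cytoplasm ratio of individual buds on the vertical axis, and time relative to cycle 10 metaphase on the horizontal, beginning at minus 300 seconds. To obtain it, glue embryos posterior end down and take 20 µm stacks at 60×, with 1 µm spacing, twice a minute. Segment each bud, exclude its nucleus, calculate the ratio from raw intensities, and average to one value per embryo per frame. Expect the curves to overlap at minus 150 seconds and the mutant curve to lie lower at zero. Before collecting anything, write down metaphase as the time for your Mann–Whitney test, with embryos as the replicates.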